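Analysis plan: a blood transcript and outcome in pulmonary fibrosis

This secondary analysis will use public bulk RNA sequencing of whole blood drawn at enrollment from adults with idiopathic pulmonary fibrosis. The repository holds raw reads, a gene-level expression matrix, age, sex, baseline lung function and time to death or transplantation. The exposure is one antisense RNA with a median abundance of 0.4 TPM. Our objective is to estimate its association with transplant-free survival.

Rationale. The exposure will be quantified twice and both results reported. When reads are scarce, annotation and read assignment may influence a participant's rank as much as biology does. Correlations between standard quantifications can be as low as roughly 0.4, enough to alter a survival conclusion. Using the deposited matrix alone would leave that dependence unseen, and changing the pseudocount would preserve the same ranks. Support for this concern is sparse and drawn from tumors, so we will assess it directly in blood.

Sources. The deposited matrix is designated primary now, before outcomes are examined. After confirming its provenance, we will reprocess the reads with a different standard pipeline and annotation. Each source will be log-transformed exactly once.

Population. Both analyses will include only participants with values from both sources and complete covariates. Records will be linked by participant and, where identifiers permit, by RNA aliquot.

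Agreement. We will compute Spearman and Pearson coefficients and the proportion classified on the same side of the median, against a chance expectation of about 50%.

Models. Expression from each source will be standardized within this population as z = (x − mean)/SD, making effect sizes comparable. Each z will enter a separate Cox model as a continuous term, adjusted for age, sex and lung function. Any stratification needed for a covariate with nonproportional hazards will be applied to both.

Reporting. One table will show both hazard ratios per SD, 95% confidence intervals, agreement statistics, pipelines and releases. Estimates of similar direction and magnitude will be described as robust to the processing tested. Otherwise, the primary estimate will stand, with differing conclusions labeled processing-sensitive. Significance will not determine which is emphasized, nor will significance in just one be taken as a statistical difference between them.

Limits. This comparison cannot identify the more accurate source. Replication will require another cohort, and any microarray cohort must have a probe for this transcript.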